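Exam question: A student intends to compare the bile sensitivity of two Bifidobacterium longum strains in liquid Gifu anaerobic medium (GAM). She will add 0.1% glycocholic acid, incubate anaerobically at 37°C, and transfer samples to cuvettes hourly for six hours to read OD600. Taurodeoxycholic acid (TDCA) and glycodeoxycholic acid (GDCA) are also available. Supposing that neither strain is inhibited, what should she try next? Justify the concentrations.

Model answer: Moving to a more inhibitory salt is sensible, but it carries a sampling method over to a new mixture. Such methods require a culture that flows throughout the experiment. Where a supplement makes the medium set over time, an aliquot ceases to reflect the whole, and neither a blank nor a colony count can rescue it.

Here the doubtful mixture would be GAM with GDCA at her existing percentage. If it thickened, she could invent a difference between the strains or miss a real one, since the error has no known direction.

In work with lactobacilli, GAM containing 0.1% GDCA can gradually solidify, whereas 0.05% allows a six-hour assay. TDCA, although built on the same core, is usable at 0.1%, like glycocholic and taurocholic acids. The evidence is slight, and it is unknown whether cells contribute, so for bifidobacteria this is a suspicion to test. She should start with 0.05% GDCA and 0.1% TDCA, incubating each for six hours with each strain and with no cells, and tilting and pipetting hourly. Setting in sterile tubes would implicate the medium, while setting only in cultures would suggest acidification or bile salt hydrolysis. She should lower and retest any concentration that thickens, and compare strains only under conditions that remain fluid.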